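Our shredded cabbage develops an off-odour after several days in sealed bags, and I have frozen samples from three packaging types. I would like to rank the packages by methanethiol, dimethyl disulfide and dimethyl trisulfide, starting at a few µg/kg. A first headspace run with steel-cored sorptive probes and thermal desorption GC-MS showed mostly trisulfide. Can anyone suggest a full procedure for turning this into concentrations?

Sulfur peaks reflect the sampler as well as the sample. A steel-cored probe, even one coated with a carbon sorbent, can show no methanethiol when plenty is present and may overstate trisulfide. The thiol might be oxidizing on the metal, though that is not established.

Change the sampler before calibrating anything. Pair a thin-film SPME device with one glass-jacketed PDMS stir bar, so that you have both surface area and capacity. A second bar is unnecessary.

1. Condition both under nitrogen at 230 °C for an hour, or for three hours between uses.
2. Put 3 g of cabbage and internal standard in a 20 mL vial. Seal it with both devices hanging at a fixed depth in the headspace.
3. Extract for 150 minutes at 40 °C. Leave it unstirred, an untested precaution against oxidation.
4. Desorb the pair in one tube, splitless at 50 mL/min. Hold 30 °C for 1.5 minutes, ramp at 100 °C/min to 240 °C, and hold for five minutes.
5. Trap on Tenax TA at −10 °C, then heat to 240 °C for five minutes, injecting splitless onto a 60 m wax column. These settings work but are not optimized.

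For cabbage, try extractions from 60 to 180 minutes, stopping when signals plateau or precision declines. Calibrate in matrix, and expect methanethiol to respond up to about a hundred times more weakly than the other two. Detection and quantitation limits are 3σ/S and 10σ/S, with σ the standard deviation of the lowest standard's response and S the slope. Confirm anything below 5 µg/kg by spiking.

Success varies between labs, so check your own film and detector near 10 µg/kg, since large spikes can hide failure. Add methanethiol by itself and look for extra disulfide and trisulfide, because a mixed standard would conceal conversion.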